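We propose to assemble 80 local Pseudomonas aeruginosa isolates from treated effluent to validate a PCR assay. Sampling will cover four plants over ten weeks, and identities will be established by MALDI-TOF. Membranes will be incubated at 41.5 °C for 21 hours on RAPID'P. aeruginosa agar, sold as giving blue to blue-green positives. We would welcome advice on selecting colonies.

Many reviewers would worry about collecting one clone repeatedly, but four plants and ten weeks give a reasonable spread. I would attend instead to the advertised colour, which could easily become a condition for picking. Once a description of the model positive becomes compulsory, real examples that deviate are removed before anyone can vouch for them. Geneticists lose true deletions in single cells this way when they let one misaligned, normal-looking read veto a call.

From effluent, the deviating colonies are actually the majority, since most P. aeruginosa show some brown. Colonies that are solely blue or green are usually other species. You would waste identifications and validate the assay on a narrow slice of the population.

I recommend about 120 picks across brown, green, blue and mixed shades. Streak each directly onto fresh plates of the same agar, up to eight per plate, with unchanged incubation. Nearly all true isolates come through this inexpensive step, while roughly a quarter of picks fail. Identify those regrowing in these colours, and revise the allowance of 1.5 picks per isolate after your first batch.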